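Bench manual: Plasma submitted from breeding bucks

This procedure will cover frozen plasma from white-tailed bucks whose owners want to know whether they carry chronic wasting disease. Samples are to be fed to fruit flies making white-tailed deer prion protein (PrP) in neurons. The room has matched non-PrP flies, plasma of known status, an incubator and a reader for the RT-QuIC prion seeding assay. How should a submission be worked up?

1. Judge samples by climbing and survival. Infected deer blood worsens both in these flies, but their heads stay RT-QuIC negative.
2. Feed third-instar larvae 250 microlitres of 1:100 plasma. Include buffer, known plasmas and non-PrP flies to expose ordinary toxicity.
3. Keep adults on clean food at 25 °C. Because decline takes weeks, repeatedly tap down three groups of 15 age-matched, mated females. Score (N + top − bottom)/(2N) from the total and the timed zone counts.
4. Count deaths three times weekly, since earlier death supports a call.
5. Flag samples that make only PrP flies decline faster than uninfected plasma does. Confirm by donor lymphoid immunohistochemistry, as diagnostic accuracy is undetermined.

A trainee asks, "Why are the heads negative, and would the reason change what we do?"

Prions probably cause the harm, since it requires PrP and passes to fresh PrP flies. Blood prions might propagate differently or be too scarce to register. Either way, climbing distinguishes the donors, so let a controlled defect stand despite negative heads.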